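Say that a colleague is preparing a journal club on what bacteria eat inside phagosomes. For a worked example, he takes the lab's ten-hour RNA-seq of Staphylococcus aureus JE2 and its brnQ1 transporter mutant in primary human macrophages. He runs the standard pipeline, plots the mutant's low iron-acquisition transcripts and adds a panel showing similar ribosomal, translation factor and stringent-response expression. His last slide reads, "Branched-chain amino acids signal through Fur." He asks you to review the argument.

The last slide does not follow from the plots. In these macrophages, the mutant's amino acid shortage leaves it broadly unable to turn genes on by ten hours, and removing Fur does not bring back its target isdB. His control panel offers no protection, because those transcripts look like wild type even when induction has failed.

The argument needs an experiment that asks the bacteria to express something unrelated to iron, inside the host, at the time the RNA was taken. He should walk the group through it.

1. Equip both strains with anhydrotetracycline-inducible Cerulean, and make sure that each responds in culture.
2. Infect macrophages, with separate wells for induction at one hour and ten hours. The first shows that the reporter can work in the intracellular mutant, and the second tests the state that was sequenced.
3. At each time, give 300 ng/mL anhydrotetracycline or vehicle for two hours.
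4. Fix and permeabilize, then label all bacteria for 20 minutes with 1 µg/mL BODIPY FL vancomycin.
5. Image ten or more fields per sample, and calculate reporter-positive bacteria divided by total labeled bacteria.
6. Judge that fraction against vehicle and wild type from the same time. Only around one wild-type cell in ten lights up, so a mostly dark field is normal.
7. Plate parallel wells, since dead bacteria are dark too. Stable counts favor dormancy, whereas falling counts leave death open.

A late response in both strains would justify looking at specific regulation or the local environment. A failed wild type, or a mutant that never responds, would call for troubleshooting. An early response that disappears only in the mutant indicates a general defect, and that is how this strain behaves.

He should retitle the slide "Iron-gene expression is reduced in the mutant" and present the general loss of induction as the explanation.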